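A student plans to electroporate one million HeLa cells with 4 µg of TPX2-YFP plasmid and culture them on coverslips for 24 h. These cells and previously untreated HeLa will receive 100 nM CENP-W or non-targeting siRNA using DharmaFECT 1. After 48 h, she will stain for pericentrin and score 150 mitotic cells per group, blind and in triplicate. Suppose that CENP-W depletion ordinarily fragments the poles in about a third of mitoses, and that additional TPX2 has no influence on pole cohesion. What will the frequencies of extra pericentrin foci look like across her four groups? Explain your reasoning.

The comparison I would examine is electroporated against previously untreated cells, since handling or YFP expression could weaken knockdown and imitate rescue. To lower fragmentation from 33% to 20% over a baseline of roughly 5%, it would have to abolish nearly half the siRNA effect. That seems unlikely. Membranes reseal within minutes, the cells have a day to recover, and 100 nM siRNA is usually well above what silencing needs. The plasmid also supplies no hairpin to compete for the silencing machinery.

Slower growth could delay depletion, but HeLa divide roughly daily, so losing several hours during recovery still leaves about two cycles under siRNA. Because she scores mitotic cells, electroporation deaths mainly lengthen her search.

She should therefore see extra pericentrin foci in about a third of mitoses in both CENP-W groups, or roughly 50 of 150, with or without TPX2-YFP. Both non-targeting groups should stay at a low baseline, probably a few percent. Counting error alone is about four percentage points per depleted sample, so small differences will appear, but I would expect no consistent rescue.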